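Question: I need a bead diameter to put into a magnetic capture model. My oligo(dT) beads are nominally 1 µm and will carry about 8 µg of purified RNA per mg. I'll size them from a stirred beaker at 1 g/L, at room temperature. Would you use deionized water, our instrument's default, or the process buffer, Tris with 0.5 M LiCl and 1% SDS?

Best answer: Ask whether your instrument can tell one thing from several stuck together. A method that can't will report too few things, each containing too much. There is a purely statistical version in neuroscience, where responses to related variables probably fall into one cluster and the variables get undercounted.

Your sizer would report an agglomerate as one large bead. Given that diameter, the model would predict easier capture than single beads allow, and you could build too small a separator.

Go with the process buffer. It sounds backwards, because salt screens repulsion, but these RNA-loaded beads sit at about 1.1 µm in it, probably thanks to adsorbed SDS. In water they agglomerate within minutes despite strong stirring, to some 3–6 µm depending on concentration.

Reset the suspension with a probe sonicator, using about 50 kW/m³ for one minute in 0.4 L. Read the size straight away and every five minutes, and give your model the stable value once you've confirmed it under a microscope.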